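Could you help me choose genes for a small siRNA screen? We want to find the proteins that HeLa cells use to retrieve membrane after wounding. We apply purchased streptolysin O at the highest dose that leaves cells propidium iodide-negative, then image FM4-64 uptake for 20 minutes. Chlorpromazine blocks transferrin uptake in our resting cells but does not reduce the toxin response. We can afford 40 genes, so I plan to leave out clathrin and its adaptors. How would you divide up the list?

Most people would start by filling the list with caveolar and other clathrin-independent candidates. Your data do not yet justify that. You checked the toxin and the drug separately, but two treatments tolerated alone can damage cells together. Dye leakage or extra repair could then replace the signal that the drug removed. Your transferrin control had no toxin in it and would miss both.

Evidence for this interaction is limited to pneumolysin in glia, and its mechanism is unproven, so run this pilot before ordering.

1. Use your present toxin dose and, for example, a half, a quarter and an eighth of it. At each, run vehicle, drug, toxin and drug plus toxin in parallel.

2. In every group, divide propidium iodide-positive cells by total cells during the same 20 minutes. Use sister wells if the dyes overlap in your channels. The count for drug plus toxin is the measurement your decision most needs.

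3. Keep doses where toxin still stimulates uptake, fewer than about 5% of cells are positive, and the drug adds no damage. If it sensitizes cells, lower the toxin and compare at matched cytotoxicity. If no dose works, replace the drug.

4. Divide each fluorescence trace by its starting value. Then divide toxin by vehicle, and drug plus toxin by drug alone. Compare the areas under these two curves within each experiment.

5. Repeat the transferrin check, and test unrelated perturbations, such as dynasore and potassium depletion, with the same damage counts.

If inhibition appears in intact cells, keep clathrin, AP-2 and dynamin on the list as plausible but unproven candidates. If several validated perturbations fail across doses without added damage, give those places to other routes. If the drug fails only where damage rises, those wells give you no grounds to drop any gene.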